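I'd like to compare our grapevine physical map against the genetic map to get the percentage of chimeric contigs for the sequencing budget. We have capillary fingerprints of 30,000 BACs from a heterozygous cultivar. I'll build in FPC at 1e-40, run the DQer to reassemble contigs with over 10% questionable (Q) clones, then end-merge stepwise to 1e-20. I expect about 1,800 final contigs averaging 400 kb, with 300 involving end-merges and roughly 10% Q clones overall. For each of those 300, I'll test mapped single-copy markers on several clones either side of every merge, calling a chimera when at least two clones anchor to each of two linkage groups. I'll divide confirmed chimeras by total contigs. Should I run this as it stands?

Your test should be convincing when it calls a chimera. Single-copy markers limit confusion from paralogues, and requiring two clones per linkage group guards against a stray clone. It misses false joins within a chromosome, but with 19 chromosomes, those are only about 5% of random joins. Your contigs total 720 Mb against a genome of roughly 480 Mb, suggesting that some haplotypes will assemble separately, but allelic contigs share a linkage group and won't create false calls.

The percentage is more troublesome. You would test 300 contigs and divide by 1,800, effectively declaring the other 1,500 clean. End-merges at 1e-20 are plausibly the riskiest joins, but can the initial build be assumed error-free? A cutoff of 1e-40 suppresses chance band matches, yet repeats, duplications and mixed or chimeric clones can produce strong overlaps between unrelated regions.

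The DQer doesn't close that gap. Your contigs average at most about 17 clones, so one questionable bridging clone is around 6% and escapes reassembly. A false join need not produce any Q clones, either. Nor does the overall 10% Q rate tell you the chimera rate, since heterozygosity also generates them.

Because the untested group is five times larger, even a modest rate matters. If 20% of merged contigs were chimeric, you would find 60 and report 3.3%. Just 5% among the rest would add 75, making the real figure 7.5%. Your calculation is therefore a lower bound that could leave the budget short.

I would extend the sampling before running it. Keep the merge tests, and also apply your marker criterion along the full length of about 180 randomly chosen contigs: 150 unmerged and 30 merged, since those contain original joins too. Scale up the chimeras found only by this sample tenfold, add those found at merges, and divide by 1,800. Budget from that estimate and its confidence interval.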